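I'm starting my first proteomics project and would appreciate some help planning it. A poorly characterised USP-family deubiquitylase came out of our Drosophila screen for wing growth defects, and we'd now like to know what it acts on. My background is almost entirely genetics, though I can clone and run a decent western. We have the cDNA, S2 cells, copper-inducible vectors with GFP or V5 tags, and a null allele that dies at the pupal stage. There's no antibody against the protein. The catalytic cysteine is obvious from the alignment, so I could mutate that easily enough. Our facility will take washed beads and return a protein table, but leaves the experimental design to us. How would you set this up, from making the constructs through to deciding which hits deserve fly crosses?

I would compare GFP pulldowns of wild type, a catalytic mutant and GFP alone in S2 cells, with four biological replicates each. Make Cys-to-Ala, which can trap ubiquitylated substrates, although it also collects unrelated conjugates. Test tags at both ends, and start fly rescue crosses early to establish whether the fusion works and catalysis matters.

Titrate copper sulphate from 50 to 500 µM overnight, aiming for modest, matched expression. Lyse roughly 100 million cells per sample in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, protease inhibitors and 10 mM fresh N-ethylmaleimide to preserve ubiquitylation. Bind to 25 µl GFP nanobody bead slurry for an hour at 4 °C, wash three times, then three more without detergent. Pilot this by GFP and ubiquitin westerns and agree the final buffer with the facility.

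Request label-free quantification. Test each bait against GFP separately and shortlist proteins enriched at least fourfold with either at 5% FDR, then compare baits after normalising for their recovery. Mutant-enriched proteins suggest substrates, while shared hits may be partners or substrates. Keep hits found only with wild type as candidate substrates too, because Cys-to-Ala can hold free ubiquitin, which may block substrate binding. Strong mutant-specific ubiquitin bands at 8 to 17 kDa in your pilot would warn of this. If little emerges, try diGly proteomics on null versus control larvae.

Choose ten to twenty hits, favouring wing disc expression and growth pathways. Prioritise those whose ubiquitylation rises after DUB knockdown, then test for modification of a nubbin-GAL4 DUB RNAi phenotype, including each candidate alone as a control.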